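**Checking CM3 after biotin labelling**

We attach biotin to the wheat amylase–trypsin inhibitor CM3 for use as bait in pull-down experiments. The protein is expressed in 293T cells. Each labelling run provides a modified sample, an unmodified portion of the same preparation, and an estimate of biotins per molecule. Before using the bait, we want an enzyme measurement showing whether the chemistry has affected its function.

A quick amylase or trypsin test could wrongly blame the biotin, because human-cell CM3 can lack both activities before labelling.

1. **Test α-glucosidase inhibition.** It is this material's best-supported readout, although evidence remains limited.
2. **Desalt both portions into 100 mM phosphate, pH 6.8.** Tris quench, imidazole, glycerol and sugars can interfere.
3. **Preincubate 50 µL of each dilution with 50 µL of yeast α-glucosidase at about 0.1 U/mL.** Allow 10–15 minutes at 37 °C for binding.
4. **Start with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside.** Stay near or below Km to avoid masking inhibition, and measure linear rates at 405 nm for 20 minutes.
5. **Correct for background with no-enzyme slopes.** Inhibition is I = 1 − (protein rate / buffer rate).
6. **Confirm that a baseline exists.** Unmodified CM3 must inhibit dose-dependently, acarbose must inhibit, and a mock purification must not. If CM3 fails, try another α-glucosidase source.
7. **Report 100 × IC50(unmodified) / IC50(labelled).** If inhibition stays under 50%, use 100 × I(labelled) / I(unmodified) at one roughly proportional dose. Retained inhibition does not guarantee that other binding sites are intact.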